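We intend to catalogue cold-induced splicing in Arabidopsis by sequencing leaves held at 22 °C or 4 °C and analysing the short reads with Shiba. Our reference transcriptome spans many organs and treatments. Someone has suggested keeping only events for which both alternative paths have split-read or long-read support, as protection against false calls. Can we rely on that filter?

Start from how the reads arise. Each comes from a molecule in the leaf, whereas the reference also describes molecules made elsewhere. Without any filter, surplus isoforms increase significant false calls in Shiba, as they do in rMATS, although the toll in leaves may be large or small.

An event compares two paths. If it is real, each path belongs to a transcript present in at least one condition. Given enough depth, each should therefore leave reads across all its defining junctions. A complete cold switch leaves one path at each temperature, so evidence must be pooled across temperatures.

That reasoning makes the filter plausible but falls short of showing that it works. A rare true path could go unsampled, and carrying an idea meant for rMATS over to Shiba is a further assumption.

So run Shiba with the full reference and with isoforms expressed at either temperature, match coordinates, and inspect about 20 significant calls unique to the full run. Keep the full catalogue if extras are rare or supported. Otherwise, build it with EventPointer BAM, whose counts stay steady under surplus annotation, and confirm key events by RT-PCR.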